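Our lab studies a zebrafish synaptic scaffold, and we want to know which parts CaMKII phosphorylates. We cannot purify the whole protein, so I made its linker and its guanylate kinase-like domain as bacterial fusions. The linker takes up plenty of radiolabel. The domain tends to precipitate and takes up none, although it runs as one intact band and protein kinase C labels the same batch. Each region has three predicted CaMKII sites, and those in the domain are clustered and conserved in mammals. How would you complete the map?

I would begin by retesting the domain's cluster in smaller pieces. A poorly folded bacterial protein can be completely negative while a stretch within it is a good substrate. Neither an intact band nor labeling by protein kinase C rules this out, since another kinase may use different, accessible residues. The evidence is too limited to say how likely a hidden site is, but these steps will test for one.

1. Locate all six sites on a predicted structure, and note their conservation before choosing any boundaries.
2. Build two constructs around the domain's cluster, one near 200 residues and another near 120 lying entirely within it. You do not need to preserve the whole domain. Favor loops for the ends, and keep the sites away from the edges.
3. Measure how much of each construct remains soluble.
4. Assay both beside the linker and the original domain, supplying calcium and calmodulin. Run controls with kinase-dead CaMKII, with the tag alone and without substrate. The last will show where autophosphorylated kinase runs.
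5. Calculate (band signal minus background) divided by moles of substrate. One fragment with repeatable, kinase-dependent labeling is enough to advance the region.
6. If neither labels, try shorter or shifted versions. Call the region provisionally negative only after short, soluble pieces fail. Bear in mind that fragments can mislead if CaMKII needs to dock elsewhere on the scaffold.
7. Take conserved sites from all positive regions into mutagenesis. Heavy linker labeling does not make the domain's sites less important.
8. Pin down each residue by alanine substitution or mass spectrometry, then seek it in scaffold isolated from fish. Short pieces can display residues that the native fold buries.
9. Test alanine and glutamate versions for rescue of a null mutant. Failure of both could mean either a damaged fold or a requirement for reversible phosphorylation.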